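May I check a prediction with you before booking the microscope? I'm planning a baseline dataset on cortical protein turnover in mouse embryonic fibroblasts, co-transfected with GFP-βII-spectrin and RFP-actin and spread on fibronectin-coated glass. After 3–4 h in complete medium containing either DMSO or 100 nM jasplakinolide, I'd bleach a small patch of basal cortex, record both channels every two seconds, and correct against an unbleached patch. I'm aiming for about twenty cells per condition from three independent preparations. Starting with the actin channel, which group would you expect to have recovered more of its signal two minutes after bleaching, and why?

Let's start with what refills the patch. Free RFP-actin monomers diffuse in within seconds, and then bleached filaments must disassemble and be replaced. Cortical actin typically turns over in tens of seconds, so two minutes covers much of that exchange. Jasplakinolide stabilizes filaments and depletes the monomer pool, which reduces both contributions.

Could 100 nM be too little? It's a modest dose, and for us to see no effect, most cortical filaments would have to escape it. But the drug enters cells, binds filaments tightly and has three to four hours to accumulate, so partial stabilization is much likelier.

Could its promotion of nucleation speed recovery instead? New assembly would have to outweigh both slower disassembly and scarcer monomer, which is unlikely after hours of treatment. We may see some actin aggregates, so we should place the bleach and reference patches in evenly labelled cortex.

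We'd therefore expect the DMSO group to have recovered more actin signal at two minutes, because its bleached filaments are replaced faster. The jasplakinolide group should recover more slowly and show a larger apparently immobile fraction over that window, although it probably won't be completely frozen.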